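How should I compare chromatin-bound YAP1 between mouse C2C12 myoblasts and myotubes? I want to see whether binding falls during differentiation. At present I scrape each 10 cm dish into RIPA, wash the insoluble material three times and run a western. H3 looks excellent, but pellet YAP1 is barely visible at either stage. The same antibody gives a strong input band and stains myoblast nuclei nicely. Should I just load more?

Crosslink the cells with DSP before you lyse them. YAP1 binds DNA through other proteins, and RIPA can remove it without disturbing H3. Loading more will not restore a difference that has washed away.

Rinse off the medium and add 6 mL of fresh 1 mM DSP in PBS. After 30 minutes at room temperature, quench for 15 minutes with 180 µL of 1 M Tris pH 8.0. Rinse, then lyse in detergent buffer containing 6 M guanidine hydrochloride and no reducing agent. Spin at 15,000 × g for 10 minutes at 4°C. Wash the pellet five times with PBS, since guanidine precipitates SDS. Finally, sonicate in LDS buffer with DTT and heat at 70°C for 10 minutes to break the links.

Load equal cell equivalents and confirm that actin is depleted. Nuclease release would strengthen the case, because insolubility alone does not prove binding.

The evidence is mostly qualitative, comes from human cells and varies among labs, so include a no-DSP control and matched staining. If you only need nuclear-versus-cytoplasmic distribution, ordinary fractionation checked by imaging should do.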